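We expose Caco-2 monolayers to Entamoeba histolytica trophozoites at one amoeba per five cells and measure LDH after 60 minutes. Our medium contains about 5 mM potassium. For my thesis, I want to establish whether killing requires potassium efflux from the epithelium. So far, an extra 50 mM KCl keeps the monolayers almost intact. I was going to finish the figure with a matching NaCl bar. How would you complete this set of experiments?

Expect that much NaCl to prevent most killing too. Your two bars could look alike even if potassium is about three times as potent, so build the figure around dose-response curves.

Test KCl, NaCl and choline chloride in twofold increments spanning approximately 1.5–50 mM added. Cover the same potassium range with 0.75–25 mM potassium sulfate. Pipette salts immediately before the amoebae and keep your 60-minute endpoint. Deduct spontaneous LDH release at each salt dose, discard doses that harm monolayers alone, and define no-addition killing as 100%.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h). Here c is added cation, B is residual killing at the plateau, h is steepness and IC50 is the midpoint concentration. Report confidence intervals. Your evidence for selectivity is a reliably higher IC50 for each control than for KCl, with the two potassium curves nearly coinciding.

Because the amoebae share the medium, finish by pretreating Caco-2 cells with potassium channel blockers and washing before challenge. Also verify that the cells lose potassium before they lyse.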